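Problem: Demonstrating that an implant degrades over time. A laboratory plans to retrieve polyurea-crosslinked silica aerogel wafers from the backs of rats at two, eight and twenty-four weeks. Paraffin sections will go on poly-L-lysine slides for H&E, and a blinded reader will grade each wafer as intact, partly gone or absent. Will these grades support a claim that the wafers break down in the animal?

The usual approach is to trust an adhesive slide and grade whatever remains, but this confuses loss in the staining dish with loss in the rat. The aerogel adheres poorly to poly-L-lysine and readily detaches from 5 µm sections early in H&E. Blinding does not correct that, and silane and Superfrost slides share the fault.

Solution: Use egg albumin-coated glass, on which the aerogel stays through staining and coverslipping.

Verification: From a block with wafer exposed at its face, mount several alternating sections on the current slides and on albumin. Dry and stain them as one batch. Examine them before dewaxing and after coverslipping.

- If the wafer is absent before dewaxing, review cutting and transfer.
- If it remains only on albumin, adopt albumin.
- If it remains on both, the current slides suffice.
- If it leaves both, albumin alone is inadequate here.

Existing slides: Where the wafer is missing, recut onto albumin. If no recut is possible, report the wafer area and any disrupted boundary as not assessable. Assign no degradation grade from a gap alone.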